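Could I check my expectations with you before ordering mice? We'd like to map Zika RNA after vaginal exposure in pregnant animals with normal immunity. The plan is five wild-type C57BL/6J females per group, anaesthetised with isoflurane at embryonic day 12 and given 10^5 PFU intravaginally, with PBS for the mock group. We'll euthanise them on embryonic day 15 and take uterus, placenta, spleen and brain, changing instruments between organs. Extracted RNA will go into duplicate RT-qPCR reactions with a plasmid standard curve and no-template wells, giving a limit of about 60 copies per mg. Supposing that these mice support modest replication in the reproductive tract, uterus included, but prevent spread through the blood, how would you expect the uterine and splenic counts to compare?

Quantification against a plasmid curve works most directly on clean nucleic acid. Applying it to organs assumes that RNA survives extraction and is reverse transcribed and amplified comparably in each. Spleen is rich in nucleases, blood and host RNA, so it could read falsely low, and neither plasmid standards nor no-template wells would reveal that. With prompt stabilization and ordinary purification, however, spleen gives good RNA. Differences in recovery might be roughly a few-fold, which affects absolute counts but would not create the contrast expected when virus never reaches the organ. An RNA spike would confirm that a negative spleen is meaningful.

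RT-qPCR also cannot distinguish new genomes from leftover inoculum. A dose of 10^5 PFU may contain roughly 10^7 to 10^8 RNA copies, so a small residue could exceed the detection limit. This would matter most in vaginal tissue, where the dose is placed. The uterus lies beyond a cervix that is closed and mucus-filled in pregnancy, and three days of drainage and degradation will reduce the input further. Provided that the uterus is cut above the cervix, residue should be a minor contributor. Uterine replication is also part of the premise, and any residue would only add to a difference in the same direction. Demonstrating replication independently would require negative-strand detection or a time course, but this comparison does not depend on it.

The uterine counts should therefore exceed the splenic counts. Uterus should be positive at modest levels above 60 copies per mg, with variation between dams and perhaps an occasional negative, while spleen should be below the limit and indistinguishable from mock. Splenic results should be reported as below 60 copies per mg, making any uterus-to-spleen ratio a lower bound. The plan is suitable for showing that pattern.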